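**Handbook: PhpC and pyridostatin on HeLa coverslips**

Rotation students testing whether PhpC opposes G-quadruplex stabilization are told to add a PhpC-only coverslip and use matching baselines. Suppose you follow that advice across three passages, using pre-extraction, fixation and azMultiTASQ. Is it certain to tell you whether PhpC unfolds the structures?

No. The control reliably reveals the baseline shift, but a smaller rise over that baseline does not prove unfolding.

1. **Prepare untreated, PhpC, pyridostatin and double-treated coverslips from every passage.** PhpC alone gives roughly four to five times as many cytoplasmic foci in this assay, which confounds a direct comparison of double treatment with pyridostatin.
2. **Apply 20 µM PhpC for 1 h, then add 2 µM pyridostatin for 4 h.** Process everything together with fixed thresholds so that counts are comparable.
3. **Score nucleus and cytoplasm separately.** The nuclear increase is smaller and less certain.
4. **Calculate absolute and fold rises for pyridostatin over untreated, and double treatment over PhpC.** A raised baseline automatically shrinks ratios. PhpC might also collect RNA into extraction-resistant granules, pushing counts toward a ceiling.
5. **Repeat for γH2AX with 10 µM pyridostatin.** PhpC leaves this DNA damage marker's baseline unchanged and roughly halves the induced fold rise.

Present both readouts, and word the expected γH2AX reduction as "PhpC reduces pyridostatin-induced DNA damage."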